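In Drosophila larvae whose ecdysone pathway is broadly weakened by prothoracic gland RNAi, feeding cholesterol or 7-dehydrocholesterol gets most animals to a small second instar (L2), whereas ecdysone efficiently gets them to the third (L3). Unsupplemented, they arrest in the first or second instar. Counting L2 as rescue can wrongly implicate cholesterol supply, so judge rescue at L3 against ecdysone. The likely reason for the partial response is that RNAi leaves residual activity, which turns extra substrate into enough hormone for one molt.

With a true supply defect, expect cholesterol to restore normal development. With an early pathway block, expect rescue to jump from poor to efficient between compounds, pointing to a limiting step between them. With broad weakening, expect rescue to improve gradually with later intermediates. These are not like-for-like comparisons, because doses differ between compounds and the supply pattern rests on different food or RNAi timing. Uptake, stability or altered sterol handling could also shape the response.

The following procedure is workable, though not shown to outperform others.

1. For each paste, mix 30 mg dry yeast, 57 µl water and 3 µl ethanol, either plain (vehicle) or containing cholesterol (45 µg), 7-dehydrocholesterol (200 µg) or ecdysone (100 µg). Add 5β-ketodiol (450 µg) and 5β-ketotriol (280 µg) groups if obtainable, to help distinguish a jump from a gradient.
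2. Raise 30 knockdown or control larvae per humidified apple juice agar plate at 25°C, in replicate. Include a cholesterol-trafficking knockdown as a positive control. In cornmeal, 40 µg/ml cholesterol rescues it; check that your cholesterol paste does too.
3. Record stage and body size on day 5, and follow the cholesterol groups onward. If the positive control or ecdysone rescue fails, resolve that first.
4. Compare L3 fractions against replicate variation. As a first summary, try (precursor − vehicle)/(ecdysone − vehicle), where values near one mean ecdysone-like rescue. It has no validated cutoff.

Anyone attributing a gradient to pathway-wide loss should repeat the feeding at matched doses and measure biosynthetic enzyme transcripts in dissected ring glands. Use 10–15 L3 glands per sample, delaying RNAi until L2 with temperature-sensitive Gal80.

With phm-Gal4, the partial, graded rescue holds for vvl and kni knockdowns, the jump between 7-dehydrocholesterol and 5β-ketodiol for mld, and complete cholesterol rescue for the trafficking gene npc1a. Check before relying on these patterns for other genes, null mutants or later steps. Suspecting supply is still right when cholesterol restores normal development.

By default, score the furthest stage reached, compare each precursor with ecdysone at L3, and treat any gain in small L2 larvae over vehicle as partial compensation that does not locate the defect.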